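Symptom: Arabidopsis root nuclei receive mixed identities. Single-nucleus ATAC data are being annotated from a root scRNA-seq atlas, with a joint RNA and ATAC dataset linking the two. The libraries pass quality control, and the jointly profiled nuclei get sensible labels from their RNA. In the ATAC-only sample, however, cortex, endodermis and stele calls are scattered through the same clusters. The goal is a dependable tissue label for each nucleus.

Most people first call peaks again or add dimensions to the peak reduction. Better peak selection can help, but most peaks will still be undetected in any one nucleus. The change to try first is summing accessibility by gene. Although the paired data remove any need for matching features, the denser matrix can be worth more than the distal sites it omits.

1. Build gene activity matrices for the paired and query nuclei using identical intervals and normalization. The usual interval is the gene body plus 2 kb upstream. In this compact genome, check how often it overlaps neighbouring genes.
2. Write the K atlas labels as a matrix Y, with +1 for a cell's own type and −1 elsewhere.
3. Fit Y ≈ X_ref B by partial least squares (PLS), where X_ref is normalized atlas RNA. Begin with K components and tune by cross-validation.
4. Multiply the paired nuclei's normalized RNA by B and rescale to obtain scores S. Leave these continuous.
5. Fit a second PLS model, S ≈ Z_paired C, where Z is gene activity.
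6. Rescale Z_query C and assign each nucleus its top-scoring type. If you cluster the scores, set negative values to zero first.

To confirm the fix, use each labelled paired batch as the link in turn and predict the rest from ATAC alone. Match the label categories, then compare genes with peaks by the mean of the per-type error rates. Choose normalization the same way. With a single batch, hold out nuclei, accepting that this ignores batch effects.

This check matters because the advice rests on limited human evidence, mostly for broad types, and the sparsity explanation is unproven. Peaks may do better in deep libraries or for states that differ mainly at enhancers.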